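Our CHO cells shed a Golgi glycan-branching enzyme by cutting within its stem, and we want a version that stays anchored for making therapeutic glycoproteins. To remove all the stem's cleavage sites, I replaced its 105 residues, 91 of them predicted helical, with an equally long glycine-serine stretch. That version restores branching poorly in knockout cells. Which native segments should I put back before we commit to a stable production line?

What stands out is that 91 of the replaced residues were probably helical. At roughly 1.5 Å each, they spanned far less than a flexible chain can at 3.5 Å each. Your linker may simply be too long, and restoring native segments could bring back cleavage sites needlessly.

Before adding anything, compare linkers of 6, 53 and 105 residues with wild type. The middle candidate comes from (1.5 × 91 ÷ 3.5) + 14 and is the best bet, as very short tethers can also fail. The calculation is only an unvalidated guide, so try neighboring lengths if rescue is partial.

Measure branching, Golgi localization and lysate activity per enzyme, including clipped species likely to contain the full catalytic domain. If the top performer matches wild type, no native segment is needed for activity under those conditions. Only if every length disappoints should you use single-helix deletions to choose segments.

Before making the line, check shedding into the medium, stability by cycloheximide chase and assembly by co-immunoprecipitation. A fully active replacement can still be short-lived.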